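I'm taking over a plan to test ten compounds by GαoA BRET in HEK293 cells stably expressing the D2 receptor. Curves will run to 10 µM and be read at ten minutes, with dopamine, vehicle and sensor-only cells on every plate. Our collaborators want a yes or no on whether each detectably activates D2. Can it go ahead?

The obvious worry is signalling through endogenous receptors, but the sensor-only cells cover that.

I also notice an amplified output, which can make slight activity look complete. Mice can behave normally with many hippocampal neurons lacking a receptor, possibly because the rest suffice. Likewise, very weak D2 agonists can match dopamine at GαoA. Labs disagree on this, so anyone interpreting heights should check with a known partial agonist.

Our answer, though, is only yes or no. A weak agonist scores yes whether it plateaus at 20% or 100%, and amplification needs some real activation to work on. The sensitivity helps us. I'll run the plan unchanged and list the compounds that give a concentration-dependent, D2-dependent response above vehicle.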